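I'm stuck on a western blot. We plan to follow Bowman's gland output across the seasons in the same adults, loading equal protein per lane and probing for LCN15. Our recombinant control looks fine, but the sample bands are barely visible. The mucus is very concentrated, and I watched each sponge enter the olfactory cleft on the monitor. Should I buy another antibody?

Change the collection first. Well-placed, protein-laden sponges may still hold mainly respiratory mucus, which fills your lanes with irrelevant protein. A small head-down wash should supply around ten times more LCN15 at equal loading.

With the participant kneeling face down, forehead touching the floor, run 1 mL of 37°C saline into one nostril. Wait a minute, collect the runoff as they rise, and freeze it immediately. Start near 2 µg of protein per lane.

Support for this is still slim, so blot the wash beside cleft and respiratory sponge samples before committing.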